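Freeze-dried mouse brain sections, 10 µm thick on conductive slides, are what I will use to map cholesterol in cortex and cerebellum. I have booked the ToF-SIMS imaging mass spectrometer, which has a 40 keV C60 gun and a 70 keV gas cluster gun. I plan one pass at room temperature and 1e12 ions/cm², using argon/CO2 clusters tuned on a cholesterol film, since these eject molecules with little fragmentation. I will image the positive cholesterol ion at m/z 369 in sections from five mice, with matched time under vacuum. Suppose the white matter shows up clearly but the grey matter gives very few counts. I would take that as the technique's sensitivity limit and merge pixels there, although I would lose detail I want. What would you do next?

Grey matter contains roughly a third as much cholesterol as white matter by wet weight, so it should look dimmer but still be well supplied. A nearly empty image would make me question how the cholesterol is being sampled and ionised.

Your dose is the conventional static limit, which protects surfaces from damaging beams. It amounts to one impact per 100 square nanometres. If each cluster removes several hundred cubic nanometres, you sample only a few nanometres, under a thousandth of the section. Beam damage is therefore unlikely to explain the weak signal, but that thin skin has to represent the tissue. At room temperature under vacuum, cholesterol can migrate to the surface, especially over white matter, and can also be lost from it. Matching vacuum time makes such distortion reproducible across five mice without removing it.

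Tuning on a pure film raises another difficulty. The ion at m/z 369 requires protonation and water loss. In the film, cholesterol has no competitors, and an enriched white matter surface may behave similarly. In grey matter it is dispersed among phosphatidylcholine and proteins, which compete strongly for protons. Clusters of several thousand constituents deliver only around 10 to 20 eV each, whereas your C60 delivers about 670 eV per atom. The harder impact causes more damage, but might generate this dehydrated ion more effectively there, so the best beam for the film need not be best for cortex.

I would hold off merging pixels. I am fairly confident that you risk mistaking a limit of these settings for a limit of the technique, though less sure whether depth or ionisation dominates. Take a spare section, keep it cold during analysis, and compare C60 with gas clusters on neighbouring fields spanning both tissues, saving repeated passes separately. Recovery with depth would implicate the surface, while better grey-to-white ratios with C60 at comparable depth would implicate ionisation. Then image all five mice using whichever conditions accumulate the most grey matter counts at your intended pixel size.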